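On avidin-coated supported lipid bilayers at pH 7.5, biotinylated actin filaments form a dense layer within minutes at 50 mM KCl but barely bind in ten minutes at 1 M. Loading at high salt to suppress nonspecific sticking can therefore leave the surface nearly bare.

Charge likely contributes: actin is negative, avidin is positive, and salt screens their attraction. Whether that attraction helps filaments past avidin's sugar chains to its biotin pockets or merely causes nonspecific sticking isn't established.

High salt is right for native streptavidin, which binds few filaments at low salt, and also works with neutravidin. Match the salt to the linker protein in 10 mM Tris, pH 7.5. Use 50 mM KCl for avidin, 1 M for native streptavidin, and either for neutravidin. Given enough filaments, each pairing saturates the surface within about ten minutes. Binding on avidin remains sensitive to later salt changes.

One workable recipe follows.

1. Prepare a glass-supported DOPC bilayer with 0.1 mol% biotin-PEG lipid. Coat it with linker and rinse.
2. Use phalloidin-stabilised fluorescent filaments with one monomer in six biotinylated. Dilute a 2 µM actin stock 4–40-fold, since concentrated additions can deposit tangles.
3. Add about 200 µL to a 1 mL chamber with a cut pipette tip and wait about ten minutes. Repeat until density plateaus, typically after two to five additions.
4. Rinse with five to ten chamber volumes of loading buffer.

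Total internal reflection fluorescence (TIRF) microscopy shows flat, attached filaments as lines. Switch to widefield to see whether dots are longer filaments tethered at one point.

To check your conditions, load for ten minutes at 50 mM KCl and at your intended salt, each beside a control whose linker is blocked with free biotin after coating. Rinse each with its own loading buffer and count filaments. Wherever the blocked control is also covered, treat the binding as nonspecific and try neutravidin first. If everything is sparse, check the reagents, then try neutravidin, or 1 M KCl if you use native streptavidin.

Run this check before using avidin between 50 mM and 1 M KCl, since the salt threshold isn't established. Also run it with NaCl, another pH, charged lipids, recombinant streptavidin, beads, vesicles, or other large negative cargoes such as microtubules or long DNA.

If your intended salt gives good coverage and a bare control, keep it. If only 50 mM does, load there, switch to your working buffer and count again. If the filaments stay, go ahead; otherwise, try neutravidin.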